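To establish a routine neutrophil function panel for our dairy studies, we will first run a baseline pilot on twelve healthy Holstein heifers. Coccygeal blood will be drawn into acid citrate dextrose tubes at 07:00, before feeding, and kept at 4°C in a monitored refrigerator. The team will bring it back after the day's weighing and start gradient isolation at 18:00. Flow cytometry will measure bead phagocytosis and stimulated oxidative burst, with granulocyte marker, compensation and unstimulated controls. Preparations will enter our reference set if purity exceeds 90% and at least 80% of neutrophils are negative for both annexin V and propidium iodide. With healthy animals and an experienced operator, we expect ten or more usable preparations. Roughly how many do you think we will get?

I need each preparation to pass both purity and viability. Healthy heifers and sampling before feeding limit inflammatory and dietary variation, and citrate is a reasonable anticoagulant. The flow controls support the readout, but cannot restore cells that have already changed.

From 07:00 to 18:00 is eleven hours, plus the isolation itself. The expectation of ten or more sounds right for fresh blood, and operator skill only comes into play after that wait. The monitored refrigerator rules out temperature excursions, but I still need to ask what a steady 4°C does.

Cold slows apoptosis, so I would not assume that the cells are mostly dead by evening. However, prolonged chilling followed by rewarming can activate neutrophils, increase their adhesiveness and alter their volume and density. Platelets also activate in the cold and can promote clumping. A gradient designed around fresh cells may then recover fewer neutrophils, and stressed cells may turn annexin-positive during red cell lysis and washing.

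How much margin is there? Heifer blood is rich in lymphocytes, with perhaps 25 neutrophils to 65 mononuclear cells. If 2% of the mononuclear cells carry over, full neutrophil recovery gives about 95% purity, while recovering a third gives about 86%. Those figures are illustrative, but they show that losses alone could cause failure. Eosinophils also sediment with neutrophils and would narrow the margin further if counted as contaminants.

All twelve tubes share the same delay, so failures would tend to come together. So I need to know where the typical preparation will sit relative to 80% double negative by evening. Cells can look intact and exclude propidium iodide while already binding annexin V. Losing just one in five that way exhausts the allowance, and slowing apoptosis may not be enough over eleven hours.

General principles take me only as far as that suspicion. The timing is something found experimentally in bovine blood, on a fairly small evidence base: refrigerated neutrophils keep well for about three hours, become borderline at around six, and are roughly one-third apoptotic by half a day. Citrate does not prevent this. I could verify it cheaply by splitting a few draws and comparing annexin staining after immediate and evening isolation.

With typical viability at around two-thirds or less, only an unusually resilient sample would qualify, before purity is even considered. I expect perhaps one or two usable preparations, and possibly none. Those few would also make a selected, unrepresentative reference set.

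I would arrange a driver to collect the tubes straight after bleeding and have the operator begin within three hours of the first sample, recording each tube's delay.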